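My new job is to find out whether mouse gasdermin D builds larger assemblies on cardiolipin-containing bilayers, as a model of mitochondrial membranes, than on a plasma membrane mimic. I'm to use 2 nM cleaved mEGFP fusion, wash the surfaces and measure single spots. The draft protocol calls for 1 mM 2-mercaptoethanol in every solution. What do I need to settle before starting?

I need enough protein left after washing to make a comparison, and the mercaptoethanol puts that at risk. On phosphatidylcholine with 1 mol% PI(4,5)P2, this protein gives fewer spots after 30 minutes in 1 mM mercaptoethanol, DTT or TCEP. That isn't established for cardiolipin, but I can't assume those membranes are exempt. I could end up blaming a lipid for a sparse field caused by my buffer.

So I'll start by dropping reductant from the dilution and incubation solutions. Since labs disagree about the effect, I also want to see how our own protein responds. I'll divide one cleaved batch at 2 nM, give half 1 mM mercaptoethanol for 30 minutes at the same pH, and put both halves on each membrane type. Uncleaved protein will set the background on each.

I'll tabulate dilution-corrected spots per area before translating any intensities into sizes. Unless treated protein is clearly above background and loses neither density nor brightness on either surface, I'll run the whole lipid comparison without mercaptoethanol.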